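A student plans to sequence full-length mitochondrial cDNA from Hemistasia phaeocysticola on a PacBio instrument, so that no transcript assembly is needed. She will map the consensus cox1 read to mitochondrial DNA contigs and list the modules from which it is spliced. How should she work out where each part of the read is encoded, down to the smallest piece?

Diplonemid mitochondrial RNA can carry dense A-to-I and C-to-U editing, often near module junctions, and cDNA shows it as G and T on any instrument.

**1. Does an unmapped stretch in an accurate read establish another module?**

No. The aligner counts edits as mismatches however good the read is. In this gene, some apparent mini-modules fit a neighbour's genomic flank once editing is allowed, probably because they are that neighbour's edited end.

**2. What should she do with such a stretch?**

She should continue both neighbours' alignments into their flanks in transcript orientation. She accepts genomic A against cDNA G, genomic C against cDNA T, known DNA variants, and up to about 50 Ts from uridines appended to the upstream module. She then scores many shuffled flanks identically.

**3. When should she move a boundary?**

She extends a module only when its flank clearly beats the shuffles, since a few nucleotides can fit by luck. Otherwise she leaves the stretch unassigned and searches all contigs and raw DNA reads under the same rules.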